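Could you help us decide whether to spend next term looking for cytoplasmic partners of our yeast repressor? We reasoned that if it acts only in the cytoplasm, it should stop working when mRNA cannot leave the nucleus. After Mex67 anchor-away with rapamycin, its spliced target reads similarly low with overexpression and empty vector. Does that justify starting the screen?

Most people would take those matching values as permission to start. However, the nuclear exosome may have depleted the retained target in both cultures, concealing nuclear repression. Delete RRP6 in your anchor-away strain and repeat. Harvest once old mRNA has largely decayed, while empty-vector cells still contain ample spliced transcript. Calculate 1 − S(repressor)/S(empty vector) from SCR1-normalised spliced RNA, and compare with untreated cells before deciding. Labs report mixed outcomes, and applying this to anchor-away is an inference, so check that the deletion restores signal and the RNA stays nuclear.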